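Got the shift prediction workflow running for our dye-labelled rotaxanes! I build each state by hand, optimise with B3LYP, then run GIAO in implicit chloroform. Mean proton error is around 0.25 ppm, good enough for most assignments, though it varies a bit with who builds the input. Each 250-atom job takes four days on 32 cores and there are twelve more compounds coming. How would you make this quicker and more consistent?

I'd replace the hand building with a scripted conformer search and use a cheaper optimisation method. Optimisation probably takes most of those four days, and the variation between people most likely comes from their starting in different conformers.

Keep one template per state, with fixed conventions for protonation, atom numbering and counterions. Search each using CREST with GFN-FF in noncovalent mode, then refine with GFN2-xTB in implicit chloroform. Start separately at each station, since the search may not cross the shuttling barrier, and check that the ring stays threaded.

Cluster the results, keeping folded, partly open and extended structures for each state. A flexibly tethered porphyrin on a crown can reverse the usual upfield shift of a triazolium N-methyl on deprotonation, probably by folding over it in the protonated state, which an extended model would miss. For other dyes, check any predicted fold by ROESY.

Rerank perhaps 20 to 30 distinct structures with r2SCAN-3c single points, because xTB energies are too rough for populations. Include solvation and xTB thermal corrections, which can reorder folded and open forms. Optimise the best three to five with r2SCAN-3c, which is available in ORCA. It also includes dispersion, which plain B3LYP lacks and which matters for stacking.

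For GIAO, try a pure functional such as PBE with pcSseg-1, density fitting and implicit chloroform. Boltzmann average the shieldings, average exchanging protons and convert to shifts using a linear fit against your securely assigned compounds. Leave NH and OH protons out of that fit, as their hydrogen bonding is poorly described. Keep your present NMR method if the logs show that step is already cheap.

Before starting all twelve, test two compounds you've solved, with two people preparing inputs independently. Your 0.25 ppm error is respectable, so aim to match it faster while reproducing the shift changes between states. Also try GIAO directly on the xTB geometries with its own calibration. If that holds up, you can skip DFT optimisation for routine assignments.

Four jobs on eight cores each usually give better throughput than one on 32, memory permitting. If it's still too slow, trim remote stopper substituents while keeping any aromatics near the ring or within folding reach of the dye. For close analogues, calculate one parent and transfer assignments using HSQC and ROESY, saving the full treatment for ambiguous cases.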